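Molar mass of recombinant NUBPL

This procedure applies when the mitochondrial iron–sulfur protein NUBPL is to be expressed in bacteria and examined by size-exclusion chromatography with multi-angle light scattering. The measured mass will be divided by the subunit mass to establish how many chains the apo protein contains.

1. Incubate an aliquot in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0, overnight at room temperature. The related NUBP1 can purify as a colorless dimer that chelation turns into monomer, so untreated NUBPL might mislead too.
2. Measure treated, untreated and salt-matched mock samples at equal concentration to isolate the chelator's effect.
3. Measure a folded mutant lacking the intersubunit cysteines to test that site.
4. Remove chelator and reconstitute both proteins, with and without sulfide. Cluster-driven pairing should require sulfide and the site.

Record apo NUBPL as monomeric if chelation and mutation both give single chains.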